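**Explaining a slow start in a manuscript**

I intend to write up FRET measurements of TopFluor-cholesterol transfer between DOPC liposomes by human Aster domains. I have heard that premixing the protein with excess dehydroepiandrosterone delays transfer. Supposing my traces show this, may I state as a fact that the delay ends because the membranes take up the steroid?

**Symptom.** Premixed reactions stall and then accelerate sharply, with longer delays at higher doses. You can state this behavior plainly. A slope taken during the stall exaggerates lasting inhibition, which is only partial.

**Probable cause.** The steroid probably fills the protein in buffer and later passes into the bilayers, leaving the protein free to carry cargo. Such steroids do enter membranes, but that is indirect evidence, and a transfer trace does not show where the inhibitor goes.

**Correction.** Let the steroid stand with the liposomes for two minutes before starting with protein. This almost abolishes the delay, though inhibition remains incomplete. Record for ten minutes, or longer if the curve is still flat or steepening, and view all of it before fitting. For any delayed trace, give both the steepest slope and the time from protein addition to where that tangent meets the baseline.

**Wording.** Present the delay as an observation and its cause as an interpretation. Write that it "likely reflects redistribution of steroid from the protein into the liposomes."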